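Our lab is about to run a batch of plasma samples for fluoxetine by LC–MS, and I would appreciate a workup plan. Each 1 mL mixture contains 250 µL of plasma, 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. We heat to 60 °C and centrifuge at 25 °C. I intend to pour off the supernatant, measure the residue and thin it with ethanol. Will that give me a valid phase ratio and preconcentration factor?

Yes, your workup suits these conditions. Pouring becomes inadequate when ammonium acetate is around 20–30%, because the surfactant can then rest on a second aqueous layer that must be drawn out with a microsyringe. You are using 10%, where this mixture separates into two layers with the surfactant underneath. There is no lower liquid to remove, so go ahead as you intended.

1. As you unload the centrifuge, make the routine observation that the viscous phase is at the bottom.
2. Pour the supernatant into a clean tube and note its volume, Vaq. Keep it until you have checked recovery.
3. Give the residue a brief second spin and take off any liquid that has drained from the walls.
4. Measure the surfactant volume, Vs. Something on the order of 100 µL is plausible for a 1 mL mixture, but calculate with your own reading.
5. Add a known volume of ethanol and mix until the extract is uniform.
6. Divide Vs by Vaq to obtain the phase ratio.
7. Divide the sample volume by Vs to obtain the theoretical preconcentration factor. Specify whether you used the 250 µL of plasma or the 1 mL of mixture, since the answers differ fourfold. For the solution actually injected, replace Vs with the final diluted volume.
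8. Estimate recovery by comparing samples spiked before extraction with blank extracts spiked afterward, and test the supernatant for fluoxetine left behind. Examine matrix effects separately by comparing the spiked extracts with solvent standards.

The definition of sample volume and the ethanol dilution will have the largest influence on the factor you report, so state both clearly.

Should recovery prove too low, try a pH near 10 before increasing the salt, as fluoxetine is a base. Look at the layers again if you alter the recipe or temperatures. For the batch you describe, decanting is sufficient.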